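To study how fear is learned socially, researchers let mice watch others receive a tone and a shock, then train the watchers themselves. Watching strengthens learning in C57BL/6J mice. But housing the watchers alone, in the hope of sharpening their interest, weakens their later learning for unexplained reasons.

Bone researchers meet a related surprise. Marrow from mice missing particular genes can yield extra bone-dissolving cells, although deleting those genes in cultured cells has no evident effect. Possibly the donor's body prepared the cells in advance. Neither a standard chamber nor a standard dish guarantees its occupant a fresh start.

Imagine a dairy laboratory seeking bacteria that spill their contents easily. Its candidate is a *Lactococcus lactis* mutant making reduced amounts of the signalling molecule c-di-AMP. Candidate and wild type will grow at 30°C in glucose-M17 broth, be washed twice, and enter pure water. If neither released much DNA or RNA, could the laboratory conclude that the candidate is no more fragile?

These bacteria would have no fresh start either. The broth is their cage or donor body, and its influence follows them into the water. Even though both strains share it, it can narrow the gap between them: glucose-M17 can leave the mutant fairly sturdy, probably by affecting internal pressure. Faint bands would establish only stability after that particular broth, and a useful candidate might be lost.

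Heart infusion and added salt can also disguise this weakness, whereas unsalted glucose-yeast extract broth exposes it. The laboratory should keep glucose-M17 for starters, then dilute them a hundredfold into a medium containing 13.3 g each of glucose and yeast extract and 10 mL of 0.1 M K2HPO4 per litre. It should test at an optical density near 0.5, adding 0.05–0.2 M salt only to control cultures intended to show rescue.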